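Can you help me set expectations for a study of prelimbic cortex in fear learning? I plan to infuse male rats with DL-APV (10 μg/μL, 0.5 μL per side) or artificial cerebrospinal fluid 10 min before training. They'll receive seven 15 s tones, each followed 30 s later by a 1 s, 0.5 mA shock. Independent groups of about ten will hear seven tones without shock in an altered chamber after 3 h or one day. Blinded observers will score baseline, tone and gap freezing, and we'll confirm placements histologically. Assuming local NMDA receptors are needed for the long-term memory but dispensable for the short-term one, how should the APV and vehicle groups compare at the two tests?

Training happens under APV and testing after it fades, which raises the possibility of state-dependent retrieval. To mimic your predicted pattern, though, the drug state would have to persist at 3 h and be essential for recall. A small local infusion should have largely worn off by then, so both tests involve much the same change of state, making that explanation unlikely.

On your assumption, APV and vehicle rats should freeze similarly at 3 h, during both the tone and the gap. At one day, vehicle rats should still freeze strongly, while APV rats freeze clearly less in both periods. Baselines should stay low throughout. The key statistic is the drug-by-delay interaction.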